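Washed red blood cells can leak haemoglobin in a well containing nothing but buffer. Protein often reduces this damage, probably by covering the plastic and the membranes. A mildly destructive protein may therefore give the same reading as buffer, and be declared harmless.

Likewise, volunteers left alone with a nature film in a dim room can come to feel detached from their surroundings. If they are the controls for an exercise designed to cause detachment, its effect is understated. In either field, a tie with the control can mean that both conditions did something.

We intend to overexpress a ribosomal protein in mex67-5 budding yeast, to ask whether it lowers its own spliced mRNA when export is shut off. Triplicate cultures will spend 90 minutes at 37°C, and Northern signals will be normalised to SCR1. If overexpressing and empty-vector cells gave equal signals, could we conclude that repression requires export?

We could not. Like the buffer and the film, the empty-vector condition is an intervention, and it may lower the message without any help. Imagine that it takes the signal from 100 units to 4, on a blot that can't distinguish anything below 5. A further fivefold repression would be invisible, and we would wrongly place the regulator's action after export.

Blocking export can deplete mature mRNA in just this way, because the nuclear exosome attacks retained transcripts. Experience varies among laboratories, so check by comparing empty-vector cells before and after the shift. If the band fades badly, repeat in mex67-5 rrp6Δ, which keeps the necessary block but lacks an exosome nuclease. Confirm that the message recovers and stays nuclear. Sample from 15 to 120 minutes, and compare constructs at the earliest time when pre-existing mRNA has mostly gone and the control retains enough spliced RNA to reveal a severalfold fall.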